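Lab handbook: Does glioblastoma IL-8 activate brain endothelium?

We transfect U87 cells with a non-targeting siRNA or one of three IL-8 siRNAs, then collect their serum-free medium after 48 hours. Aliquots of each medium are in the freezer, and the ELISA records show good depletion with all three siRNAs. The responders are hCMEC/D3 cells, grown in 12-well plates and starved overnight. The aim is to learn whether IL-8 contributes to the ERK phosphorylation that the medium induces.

Tumour medium can contain so much stimulus that removing most of one factor barely changes the response. Leftover IL-8 and other ligands probably keep ERK near its ceiling.

1. Test control medium neat and at 1:5, 1:20, 1:50 and 1:100, going further until phospho-ERK falls. This locates the plateau, which shifts with culture conditions.
2. Choose a dilution just below the plateau and well above baseline, because ligand loss becomes visible there. Fix it before independent replicates to avoid selecting a flattering result.
3. Dilute all media identically in serum-free medium so that they remain comparable. The starting suggestion, based on one cell pairing, is 1:20, or 50 µL plus 950 µL per well.
4. Replace the starvation medium completely with the warmed mixture, and lyse at 5 minutes to catch the early signal.
5. Restore IL-8 to its diluted control concentration with recombinant protein, since rescue supports specificity.
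6. Report the dilution and any neat result, because a contribution at one dose does not establish necessity at full strength.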